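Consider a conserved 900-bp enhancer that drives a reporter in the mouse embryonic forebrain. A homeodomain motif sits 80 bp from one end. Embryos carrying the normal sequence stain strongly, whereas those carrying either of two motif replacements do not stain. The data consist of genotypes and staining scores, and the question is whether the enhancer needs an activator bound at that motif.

Start with what could generate a blank embryo. As a toy model, write activity as E = D × max(0, B + A − R). Here A is activation through the motif, R is neighboring repression, B is the remainder's contribution, and D falls from 1 to 0 if local damage disables the whole enhancer.

Substitution removes A but may also lower D. Silence therefore has three explanations: B is insufficient, D has collapsed, or R cancels B. Further substitutions guard against newly created binding sites but cannot separate these explanations. Each needs its own manipulation.

1. Establish the effect with two full-motif substitutions that preserve spacing. Run all constructs beside the wild type, scoring expressing embryos among all transgenics, pattern and strength by tissue.
2. Isolate B by truncating past the entire neighborhood, which removes A, R and the damaged region together. This is the decisive comparison. Use two nested endpoints, since deeper cuts erode B. Deleting only the motif might collapse D again.
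3. Compare the results. Loss in both designs supports activating input, although truncation removes neighbors too. Loss only with truncation implicates other sequence. No loss calls for finding redundant sites and substituting again in an active fragment lacking them. Loss only with substitution means B suffices, leaving D or R to explain the silence.
4. Probe D by inverting 50–80 bp around the site, with and without substitution, repeating with other breakpoints to control for junctions. The mutant still lacks A, so rescue supports context-dependent disruption, provided the unmutated inversion works.
5. Probe R before dismissing A, especially without rescue. Mutate neighboring sites alone and with the substitution. Increased or restored expression suggests a repressor. When A roughly equals R, deleting both hides real activation.

D represents an inferred mechanism of unknown generality. The model also omits genomic distance, so long-range function must be tested by editing the endogenous enhancer.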